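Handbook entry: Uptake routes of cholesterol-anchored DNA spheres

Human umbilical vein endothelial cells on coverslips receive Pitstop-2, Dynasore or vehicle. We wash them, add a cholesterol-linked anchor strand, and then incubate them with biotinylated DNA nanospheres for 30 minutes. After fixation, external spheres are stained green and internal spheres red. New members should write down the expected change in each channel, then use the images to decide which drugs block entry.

Expect both channels to fall below vehicle, and account for lost binding before naming a route. Inhibitor pretreatment can reduce attachment even through cholesterol, which should need no endocytic machinery.

1. Titrate each drug against surface signal and cell health, because a modest dose increase can disrupt both.
2. Keep the buffer and treatment order fixed, and check anchor loading with a fluorescent complementary strand, since changes here could mimic blocked entry.
3. Subtract background and calculate, from signals per cell, S = treated green / vehicle green and I = treated red / vehicle red. Different dyes cannot be compared directly.
4. Suspect impaired entry when I is well below S. Similar decreases could simply mean that fewer spheres attached.
5. Vary the sphere dose in vehicle cells and plot red against green. Look for treated cells below this curve, because uptake is not proportional to binding.

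Evidence for the binding loss is narrow and its cause unknown, so leave its size open and check it with a binding assay at 4 °C.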